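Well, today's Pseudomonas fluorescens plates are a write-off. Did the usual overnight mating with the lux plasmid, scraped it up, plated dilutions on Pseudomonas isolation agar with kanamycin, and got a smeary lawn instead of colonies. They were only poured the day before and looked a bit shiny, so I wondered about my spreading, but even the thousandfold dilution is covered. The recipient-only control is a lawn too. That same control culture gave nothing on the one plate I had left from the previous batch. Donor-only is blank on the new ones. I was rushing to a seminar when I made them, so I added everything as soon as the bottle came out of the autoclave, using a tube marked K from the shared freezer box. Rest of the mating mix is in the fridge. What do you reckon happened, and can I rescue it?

Your new plates almost certainly lack enough active kanamycin, and yes, the mating should be rescuable. The old plate shows that your recipient is still sensitive. The blank donor control doesn't vouch for the kanamycin, because the Irgasan in Pseudomonas isolation agar suppresses E. coli by itself.

My first suspect is the tube marked K, which could be something else or a much weaker stock than you assumed. Next is a slip in the volume while you were rushing. Hot agar may have cost some activity, but kanamycin is fairly heat tolerant, so I doubt that alone explains a lawn. Wet plates would add to the smearing, but wouldn't let sensitive cells grow.

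Keep the mix in the fridge and replate as soon as you can, ideally within a day or two. Make fresh kanamycin sulfate at 50 mg/mL in water and filter sterilise it. Cool the agar to about 50 to 55 °C, add the concentration that worked before (typically 50 µg/mL, or 1 mL per litre), and swirl well. Once set, dry the plates open in the hood for 20 to 30 minutes, until the surface moisture has gone.

Resuspend the mix and plate 100 µL each of neat, tenfold, hundredfold and thousandfold dilutions. Include both parents alone and, if you have one, a resistant Pseudomonas as a positive control. Freeze some of the remainder in 15 to 20% glycerol as insurance. After about two days at 28 °C, with the recipient control blank, restreak a few colonies and check that they glow.

If few appear, spin down what's left and plate it all. You only need a fresh mating if that fails or you want an accurate transfer frequency, since storage can shift the counts.

Discard the rest of that batch of plates, and pull the K tube from the box until someone identifies it. Next time a seminar looms, the bottle can wait in a 55 °C water bath.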